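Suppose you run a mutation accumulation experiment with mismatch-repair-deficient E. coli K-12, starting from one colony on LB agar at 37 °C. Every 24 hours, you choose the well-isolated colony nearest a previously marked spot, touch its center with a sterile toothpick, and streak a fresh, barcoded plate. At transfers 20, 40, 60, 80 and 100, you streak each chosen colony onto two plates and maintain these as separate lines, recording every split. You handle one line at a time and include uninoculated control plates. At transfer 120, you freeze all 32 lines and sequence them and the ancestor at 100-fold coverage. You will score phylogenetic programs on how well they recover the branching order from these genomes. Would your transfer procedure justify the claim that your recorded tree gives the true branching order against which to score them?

My record describes which plate was streaked from which, so it is the true tree only if the cells' ancestry follows the plates. A well-isolated colony normally grows from one cell, and K-12 does not swim across ordinary firm LB agar to join its neighbors. Occasionally two cells will found a colony together, but both come from the same line, and their descendants would have to survive together through twenty successive streakings to carry that mixture from one split to the next. That is vanishingly unlikely.

What happens at a split? A mutator colony is genetically varied, so the two daughter lines may start with different mutations. Both founders nevertheless descend from the cell that began that colony. Their common ancestor lived within about a day of the recorded split, while successive splits are twenty days apart. This can shift a branch length slightly, but it cannot reorder the branches. Selection during colony growth likewise affects which mutations survive without changing which lines are sisters.

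Moving cells into the wrong line really would falsify my record. The uninoculated plates reveal contaminated agar or stray organisms, though they cannot reveal a swap. My protection there comes from sterile toothpicks, barcodes and having only one line in hand at a time, which leave little opportunity for either mixing or mislabeling.

I also need the history to leave a trace if the scoring is to be informative. Without mismatch repair, I expect roughly one mutation per genome every ten generations. At around 25 generations per transfer, each branch should carry dozens, readily detected at 100-fold coverage. Some will recur independently, especially in runs of a single base, and may mislead a program, but coping with those is part of what I am testing.

I would therefore run the procedure as written and use the recorded tree as the true branching order. I am highly confident in it, with only the small chance of an unnoticed handling error remaining.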